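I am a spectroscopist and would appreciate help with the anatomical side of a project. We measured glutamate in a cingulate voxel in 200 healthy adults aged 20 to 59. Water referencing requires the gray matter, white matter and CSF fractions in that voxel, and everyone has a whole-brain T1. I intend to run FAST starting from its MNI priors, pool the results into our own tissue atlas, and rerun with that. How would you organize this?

The most important change is to make your atlas from segmentations that used no priors. Even as a starting guess, MNI priors can shift the balance between gray and white matter. Pooling retains some of that shift, and because the tissues differ in water content, it can reach your concentrations.

1. Divide the participants by decade, and run FAST without priors on each extracted, bias-corrected brain in native space. Inspect the results.
2. Build each decade's template from intensity-matched, rigidly aligned scans, iterating nonlinear registration and averaging until changes level off.
3. Warp the partial volume maps to it and average each tissue.
4. Register these priors back to each participant and resegment with `-A` and `-a`, adding `-P` to retain them in the final classification.
5. Average each resulting tissue map within the spectroscopy voxel.

The expected benefit is in gray matter labeling, and it has not been established for small voxels or metabolite estimates. Hand-label the region in some held-out scans and compare the fractions with those from custom, MNI-seeded and prior-free runs.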